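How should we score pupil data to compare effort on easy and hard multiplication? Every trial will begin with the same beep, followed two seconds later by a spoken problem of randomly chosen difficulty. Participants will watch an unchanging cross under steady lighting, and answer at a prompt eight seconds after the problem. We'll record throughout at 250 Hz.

Light reflexes needn't concern you, as nothing visible changes. The fixed warning does raise the possibility of effort arriving too late for a slow signal to register it. That is probably why, when a cue announces what is at stake, average pupil size can miss preparation that shows in the slope around target onset.

Your beep, however, reveals nothing about difficulty. The difference you want develops during calculation, and you record long enough for the pupil to express it fully. These are the classic conditions in which harder problems produce larger dilation.

Use ordinary mean size. Clean out blinks, subtract the average of the 500 ms before the problem, and compare difficulties over a calculation window fixed in advance.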